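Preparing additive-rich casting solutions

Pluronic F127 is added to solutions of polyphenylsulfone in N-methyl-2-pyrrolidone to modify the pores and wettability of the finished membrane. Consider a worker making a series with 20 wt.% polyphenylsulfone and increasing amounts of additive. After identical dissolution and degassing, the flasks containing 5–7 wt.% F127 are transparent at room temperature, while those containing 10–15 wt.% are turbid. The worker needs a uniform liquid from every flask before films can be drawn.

Turbidity in these mixtures reflects a loss of miscibility on heating, at a temperature that falls as additive content rises. At 10–15 wt.% F127, the two-phase region extends from 20 °C to approximately the boiling point of the solvent. A warm clearing step therefore cannot succeed. Separation is slow, however, so a mixture homogenized through cooling remains temporarily castable at ambient temperature.

Dissolution (120 °C, about 5 hours) and closed degassing (60 °C, about 12 hours) must come first. Each turbid mixture is then cooled, gently remixed and held sealed near −16 °C, where it may gel. An overnight hold is a reasonable first attempt. The vessel is allowed to recover to 20–25 °C before opening and is never reheated. A clear, smooth, unlayered solution is cast promptly with room-temperature tools, whereas a hazy one is chilled for longer. The 5–7 wt.% solutions need no cold treatment.

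Neither the minimum hold nor the storage life is well characterized. Both should be determined with small sealed portions of the actual batch.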